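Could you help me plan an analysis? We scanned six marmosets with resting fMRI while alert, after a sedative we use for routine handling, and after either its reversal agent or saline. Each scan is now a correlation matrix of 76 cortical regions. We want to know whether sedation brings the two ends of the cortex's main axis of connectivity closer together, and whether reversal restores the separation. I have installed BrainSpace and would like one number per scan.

The number you want is the principal gradient range: the maximum minus the minimum of the first gradient from diffusion map embedding. Give most of your attention to the similarity kernel and the density, or fraction of each row retained. With coarse parcels, the usual normalized angle kernel at 10% density can miss a contraction that cosine similarity or higher density detects. Lost contrast is a plausible but untested reason, since you keep only about eight connections per region and then compress their similarities.

1. Before comparing states, record a primary analysis. I suggest cosine, 10% density and alpha 0.5. Alpha matters little, so leave it there.
2. Commit also to normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1. Include denser cosine runs, although the benefits may not add.
3. Confirm that every affinity graph is connected. Sparse cosine graphs can fragment, and eigenvalues near one inflate range under λ/(1−λ) scaling. If this happens, raise density for all scans.
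4. Calculate each animal's change in range, comparing only identical settings. Report every variant with a standardized effect size, such as the mean paired difference divided by the standard deviation of the differences.
5. Check that the direction agrees across variants. Do not choose by p-value or read a null under the defaults as an unchanged cortex.
6. Test whether range recovers after the reversal agent but stays contracted after saline.
7. Examine the second gradient's range, and also dispersion, the summed squared distance of regions from their centroid across three gradients. Either may reveal changes the first gradient misses. To track arousal itself, consider eigenmode-based hierarchical integration too.

This advice rests on limited macaque evidence, without a direct test between pipelines. Your table of effect sizes will show how much the settings matter in marmosets.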